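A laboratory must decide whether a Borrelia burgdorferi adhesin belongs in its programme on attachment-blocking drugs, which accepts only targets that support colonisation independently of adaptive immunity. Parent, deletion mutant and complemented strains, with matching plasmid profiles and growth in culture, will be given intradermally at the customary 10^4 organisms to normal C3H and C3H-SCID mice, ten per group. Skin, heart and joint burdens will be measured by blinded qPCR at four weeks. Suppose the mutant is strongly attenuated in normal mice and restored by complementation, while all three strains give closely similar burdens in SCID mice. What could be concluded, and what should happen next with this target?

Attenuation in normal mice, reversed by complementation, would show that the adhesin matters to infection in an immunocompetent host. Matching plasmid profiles and culture growth make plasmid loss or general sickness unlikely, and blinded measurement in ten mice per group makes a large difference credible. The tempting next step is to read equal burdens in SCID mice as proof that the protein only protects against adaptive immunity, and to drop it.

That depends on whether the SCID experiment could reveal a colonisation defect. An inoculum of 10^4 is well above what virulent B. burgdorferi usually needs to infect by this route. A mutant that establishes itself far less efficiently could still seed every animal. Without antibodies to restrain them, those few founders would have four weeks to multiply, disseminate and approach the same tissue ceiling as the parent. In normal mice, the same early handicap could leave the mutant sparse when antibodies arrive, producing a large and lasting deficit. An adhesin that supports attachment independently of adaptive immunity could therefore give exactly the supposed pattern, as could one that only aids immune evasion.

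Sampling three tissues does not separate these explanations, since all three may have reached a plateau, and more mice would only measure that plateau more precisely. The supported conclusion is that the adhesin is dispensable for reaching normal four-week burdens in SCID mice at this dose. Its eligibility for the programme would remain open.

The laboratory should hold the target for one further experiment in SCID mice, giving all three strains graded doses from about ten to 10^4 organisms and measuring infection rates and burdens early, at roughly one to two weeks. If the mutant needs a higher dose or colonises tissues more slowly, and complementation restores it, the adhesin meets the criterion and should be admitted. If it matches the parent even at limiting doses and before burdens level off, an immune-dependent role becomes the better reading and the target should be left out.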